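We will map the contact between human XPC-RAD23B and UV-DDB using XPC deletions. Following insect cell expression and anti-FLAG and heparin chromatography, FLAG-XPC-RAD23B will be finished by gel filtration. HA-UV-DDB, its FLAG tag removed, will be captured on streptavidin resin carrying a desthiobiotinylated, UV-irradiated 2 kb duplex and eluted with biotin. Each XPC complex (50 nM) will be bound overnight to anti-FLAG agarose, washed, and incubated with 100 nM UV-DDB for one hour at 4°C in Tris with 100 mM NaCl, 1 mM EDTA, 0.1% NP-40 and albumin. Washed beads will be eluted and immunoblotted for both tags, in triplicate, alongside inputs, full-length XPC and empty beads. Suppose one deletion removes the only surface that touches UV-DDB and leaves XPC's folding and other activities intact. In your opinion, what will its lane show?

Biotin releases the desthiobiotinylated DNA from streptavidin, but it does not release UV-DDB from the DNA. The eluate will therefore contain UV-DDB bound to a damaged 2 kb duplex, and no later step removes that duplex.

This matters because XPC binds DNA well, especially at UV-induced distortions, and 2 kb leaves ample room for both complexes. An hour in 100 mM NaCl at 4°C favours that binding, while EDTA suppresses most stray nucleases. The deletion retains its DNA binding, so it can capture the duplex and bring down UV-DDB without touching it. Empty beads will look clean because the bridge requires XPC.

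I expect the lane to show both FLAG and HA, with HA possibly approaching the full-length level. The true contact surface would appear dispensable, and deletions that impair DNA binding could be mistaken for it.

Elute UV-DDB with high salt so that the DNA stays on the resin, or digest with nuclease and magnesium and repurify. Confirm that the DNA is gone and that full-length XPC still binds before comparing deletions.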